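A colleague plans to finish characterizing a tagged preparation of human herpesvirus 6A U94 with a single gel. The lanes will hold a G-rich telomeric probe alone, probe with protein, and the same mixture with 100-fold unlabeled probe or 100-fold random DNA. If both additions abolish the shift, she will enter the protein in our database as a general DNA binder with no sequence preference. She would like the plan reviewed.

Compare affinities for both repeat strands, the duplex and composition-matched scrambled controls before making that entry. Titrate protein against each equal-length DNA, fit apparent dissociation constants, and take their ratios. The 6B protein loses its shift to random DNA too, yet under the different conditions of surface plasmon resonance it shows no detectable binding to a scrambled strand and prefers the C-rich strand roughly 100-fold over the G-rich. The 6A protein shares the gel pattern, and bench experience suggests similar behavior on the sensor. For now, enter only "binds DNA."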